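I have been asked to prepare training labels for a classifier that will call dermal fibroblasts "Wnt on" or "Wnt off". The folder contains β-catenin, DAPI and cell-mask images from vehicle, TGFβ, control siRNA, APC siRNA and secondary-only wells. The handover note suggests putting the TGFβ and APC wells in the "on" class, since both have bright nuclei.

Those labels could teach the classifier mere abundance. TGFβ can fill fibroblasts with β-catenin, including nuclear and "active" pools, without triggering Wnt transcription. I will first divide each cell's nuclear mean by its cytoplasmic mean, after subtracting their respective secondary-only backgrounds, and compare treatments with their controls within each experiment. APC knockdown should lift this ratio. If TGFβ leaves it flat or lower, bright nuclei do not earn an "on" label. Results vary among labs, so I will verify the classes against AXIN2 expression before training.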